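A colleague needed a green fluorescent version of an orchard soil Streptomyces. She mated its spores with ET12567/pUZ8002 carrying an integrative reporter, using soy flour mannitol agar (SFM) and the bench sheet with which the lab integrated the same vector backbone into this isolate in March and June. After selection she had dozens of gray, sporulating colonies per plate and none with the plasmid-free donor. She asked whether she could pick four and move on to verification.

She can. Relying on one agar is risky when an isolate has never been conjugated, because SFM sometimes supports growth without giving any exconjugants. That is when casein starch agar belongs in the first attempt, along with a methylating donor such as S17-1. This isolate has already accepted this backbone under these conditions, and she has more candidates than she needs. Further comparisons would not change her next move.

The routine can stay as it is, and she has completed its first four steps.

1. Harvest spores from a well-sporulated culture and pour SFM containing 10 mM MgCl₂.
2. Give the spores ten minutes at 50 °C, followed by two hours in broth at 37 °C to start germination.
3. Combine about 10⁸ spores with 10⁷–10⁸ donor cells, washed to remove antibiotics. Plate them, set up a matching plasmid-free donor control and incubate at 30 °C for 14–20 hours.
4. Apply nalidixic acid and the selective antibiotic at the levels established for this isolate, then incubate until colonies are ready. Her blank control indicates that selection worked.
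5. Purify the four candidates on selective agar containing nalidixic acid, so that surviving donors do not contribute plasmid DNA to the checks. Hold the original plates until verification is finished.
6. Run PCR across both plasmid-chromosome junctions and across the empty attachment site. A correct clone gives both junction products and lacks the empty-site product, which wild-type DNA should still give.
7. Image the clones beside the parent at identical settings, since hyphae can glow without any reporter.

Once a clone passes those checks, she should freeze a spore stock and begin her experiment.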